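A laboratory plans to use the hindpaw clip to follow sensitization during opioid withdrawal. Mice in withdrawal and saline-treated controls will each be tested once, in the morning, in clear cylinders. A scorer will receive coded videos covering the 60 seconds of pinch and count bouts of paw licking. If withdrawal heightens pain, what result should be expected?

Scorer expectation is the familiar worry, and coding the videos addresses it. A less obvious feature is that a single behavior is being used as a scale of intensity. Such a scale works only while the animal keeps responding in the same way. If it switches to another action at high intensity, the scale can bend back, giving low scores at both extremes.

For a pinched mouse, that other action is paw shaking, which probably cuts into opportunities to lick. The reversal has limited support, from one brainstem circuit, and may not extend to withdrawal. Still, heightened pain could yield more bouts, the same number or fewer, and the laboratory might conclude that sensitization is absent or that analgesia lingers.

To obtain an interpretable result, time shaking as a main outcome beside licking, and extend the videos to about five minutes after clip removal. Include an unstimulated baseline, since withdrawal can itself cause paw tremor. Report seconds and bouts for each behavior in each period, and inspect individual timelines for shaking taking the place of licking. Sensitized mice should shake more under the clip and continue licking after controls have stopped.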